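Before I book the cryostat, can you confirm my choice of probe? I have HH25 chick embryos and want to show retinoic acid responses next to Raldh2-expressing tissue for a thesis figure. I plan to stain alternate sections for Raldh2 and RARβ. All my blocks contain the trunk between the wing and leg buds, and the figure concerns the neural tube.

Go ahead with RARβ. Its known weakness at this age is in the tailbud, where it stains poorly despite active signalling and Crabp2 is the better choice. Your blocks hold neural tube flanked by somites, a tissue in which RARβ reports retinoic acid well, so you have no reason to switch. Hybridise the alternating sections as planned, include your usual sense control, and align neighbouring sections to compare source with response. Present the RARβ domain as a qualitative picture of signalling in the trunk neural tube.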